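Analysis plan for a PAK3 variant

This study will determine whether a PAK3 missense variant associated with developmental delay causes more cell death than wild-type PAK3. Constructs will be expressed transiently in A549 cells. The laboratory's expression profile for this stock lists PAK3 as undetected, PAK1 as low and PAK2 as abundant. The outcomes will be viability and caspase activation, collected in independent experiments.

The abundance of PAK2 matters because it is a close paralog of PAK3. Their combined activity could make wild type toxic and erase the contrast with a harmful variant. As support for this effect comes from very limited work on another protein, the design will test it directly.

Vector, wild type and variant will each be introduced 24 hours after control or PAK2 siRNA. Runs will qualify only if depleted vector cells are healthy and blots verify knockdown and comparable construct levels.

Outcomes will be expressed as ratios to vector under the same siRNA. The primary test will be the construct-by-siRNA interaction, estimated as (variant − wild type) with knockdown minus (variant − wild type) without it.

A return of wild type to baseline with continuing variant toxicity will be taken to support a toxic gain of function. Equal toxicity with PAK2 present will be considered inconclusive. If both remain toxic after depletion, knockdown will be reviewed and expression titrated. Confirmation will require a second siRNA and comparison of patient-derived cells with corrected controls, including rescue by lowering the variant.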